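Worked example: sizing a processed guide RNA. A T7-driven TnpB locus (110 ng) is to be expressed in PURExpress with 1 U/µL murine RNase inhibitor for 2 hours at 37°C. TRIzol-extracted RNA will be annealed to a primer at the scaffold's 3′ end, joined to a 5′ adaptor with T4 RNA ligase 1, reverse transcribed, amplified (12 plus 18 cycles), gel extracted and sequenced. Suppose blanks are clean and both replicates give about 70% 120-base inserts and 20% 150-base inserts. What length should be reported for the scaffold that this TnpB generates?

The primer fixes the scaffold's 3′ boundary and the adaptor marks the RNA's 5′ end, so insert length measures the scaffold without its downstream guide. T4 RNA ligase 1 needs a 5′ monophosphate, which is what a metal-dependent nuclease such as TnpB leaves. Unprocessed T7 transcripts carry triphosphates, while hydrolysis and RNase A-type cleavage leave hydroxyls, so these are largely excluded.

Would purified TnpB give a different end? That would require something else in the workflow to create a dominant, precise, ligatable terminus. PURExpress is assembled from purified components and has little nuclease activity, and prematurely stopped cDNAs lack the adaptor sequence and do not amplify. Ligation preferences and 30 PCR cycles can distort proportions, but they do not move the adaptor junction. The percentages are therefore approximate guides to abundance, while the lengths are reliable.

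Report a processed scaffold of **about 120 nucleotides**, excluding the guide. Note the 150-nucleotide species as a secondary product, possibly a processing intermediate, and give 70% and 20% as shares of reads.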